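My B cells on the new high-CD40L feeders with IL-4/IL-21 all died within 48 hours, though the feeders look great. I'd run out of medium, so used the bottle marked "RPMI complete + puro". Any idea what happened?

The puromycin almost certainly killed them. Engineered feeder lines often carry a puromycin resistance gene to maintain CD40L expression, and that bottle was probably their selection medium. Primary B cells have no resistance, and the usual 1 to 2 µg/mL kills them in about two days, leaving the feeders looking perfect. Ask whoever made the bottle what went into it.

Those cultures aren't worth rescuing, so start again with fresh B cells and puromycin-free medium. RPMI with 10% FBS, glutamine and 50 µM 2-mercaptoethanol works well, with freshly added IL-21 at 20 to 50 ng/mL. Unless you need IL-4, say for IgE switching, try wells without it, since it can lower survival over a week, especially on high-CD40L feeders. Plate new irradiated feeders the day before, washing them twice if they come out of selection, and rinse the wells before adding the B cells. They will keep expressing CD40L without the drug for the length of a coculture.

If you want confirmation, put a few B cells on feeders in the suspect medium alongside the restart, and compare viability at 24 and 48 hours. Use CD19 and a viability dye so that feeders don't flatter the result. Healthy B cells should be enlarging and forming small clusters by day two or three.

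If they also die in clean medium, look next at the starting cells, particularly if they were frozen. Check viability after thawing and again the next morning, and try another vial or donor if they start much below 80%. After that, compare the new feeders with your previous line or soluble CD40L, using fresh cytokine aliquots. High CD40L, even with IL-4, is very unlikely to kill everything that quickly, so I wouldn't change the feeder ratio yet.

To avoid a repeat, keep the shared medium drug-free and add puromycin directly to the feeder maintenance flasks. Do also check anything else you fed from that bottle.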